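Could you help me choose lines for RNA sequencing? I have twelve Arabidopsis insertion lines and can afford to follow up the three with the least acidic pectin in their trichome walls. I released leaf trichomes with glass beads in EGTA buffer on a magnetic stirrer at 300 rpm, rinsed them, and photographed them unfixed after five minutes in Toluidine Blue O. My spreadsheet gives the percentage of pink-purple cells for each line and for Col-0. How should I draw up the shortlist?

Restain for 60 minutes before you rank anything. Gently stirred trichomes are mostly still clear or faint at five minutes, yet turn pink-purple within about an hour. Vortexed ones colour in minutes, probably because injury admits the dye. Your lowest percentages could therefore belong to the least damaged samples, and you would sequence the wrong lines.

Prepare every line with identical stirring. Combine 20 µL of rinsed suspension with 20 µL of 0.02% (w/v) aqueous dye, cap the tube, and keep it dark at room temperature. The hour rests on qualitative evidence, so first check Col-0 and a few contrasting lines at 5, 30, 60 and 120 minutes, with vortexed cells to confirm that the dye works. Use a single time at which all have levelled off.

Then recalculate each percentage from all whole trichomes examined, including pale ones. Shortlist only lines that stay low after longer staining, and confirm them with Ruthenium Red, which is not visibly affected by the release method.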